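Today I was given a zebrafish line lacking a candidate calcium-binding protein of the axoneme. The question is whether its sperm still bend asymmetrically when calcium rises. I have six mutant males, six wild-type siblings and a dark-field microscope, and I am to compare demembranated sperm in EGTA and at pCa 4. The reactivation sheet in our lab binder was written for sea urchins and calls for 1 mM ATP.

A rushed run could report that calcium arrests both genotypes, when the recipe is at fault. Raising ATP accelerates beating but reactivates fewer sperm, and at pCa 4 even 150–200 µM can stop them while EGTA controls still move. That threshold is thinly documented, so I'll try wild-type sperm at 50, 100, 150 and 200 µM in both solutions, adding 50 µM ADP for more consistent frequencies. Whichever level leaves the largest share beating steadily in calcium, however slowly, becomes my concentration for all four groups.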